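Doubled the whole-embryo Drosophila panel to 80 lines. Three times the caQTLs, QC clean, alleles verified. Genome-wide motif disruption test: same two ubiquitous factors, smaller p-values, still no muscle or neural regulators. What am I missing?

Most likely, you're missing tissue context. Whole embryos mix lineages, so a genome-wide test favours factors active everywhere. A Mef2 site matters in a muscle enhancer, but most Mef2 matches lie in peaks where it does nothing. More lines sharpen that diluted average without raising it.

Label your peaks using the embryonic single-cell ATAC atlases (Cusanovich 2018 or Calderon 2022) at your collection stage. Start with muscle, neural, epidermal, gut and shared groups, separating promoters from distal peaks. Rerun within each, taking non-QTL controls from the same group, matched for GC, allele frequency, read depth and TSS distance. Aim for a few hundred caQTLs per group.

For a quick check, test Mef2 in muscle peaks or published Mef2 ChIP regions, with neural peaks as the negative control. Also correlate motif score change with signed allelic effect, which is often more sensitive than counting disruptions.

If that stays flat, check whether your collection window suits the factors, since Twist acts early and differentiation regulators later. Then count caQTLs in lineage-specific peaks. Very few would suggest that bulk measurement is hiding those effects, so run the signed test on all variants in those peaks, regardless of significance.

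Only then would I collect more data, and I'd spend it on sorted nuclei or single-nucleus ATAC from pooled existing lines, demultiplexed by genotype.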